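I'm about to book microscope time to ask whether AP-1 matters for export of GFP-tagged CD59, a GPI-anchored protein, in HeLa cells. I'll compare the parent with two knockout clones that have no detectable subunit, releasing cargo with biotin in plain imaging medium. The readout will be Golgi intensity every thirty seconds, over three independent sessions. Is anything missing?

Leftover protein is the usual fear with such comparisons, but your clones have none detectable. What troubles me is taking away one mechanism and recording only whether the job gets done. Cells with another way of doing it will make the first look unnecessary. A drug that recruits two enzymes to destroy a protein can stay potent when redesigned to miss one, probably because higher levels inside cells let the other compensate.

Your knockouts have such an alternative. Cargo leaves their Golgi in microtubule-dependent, apparently unsorted tubules, so expect overlapping curves that would tempt you to rule AP-1 out.

Split each line between vehicle and 10 µM nocodazole, starting four hours before biotin and continuing throughout. Check that the parent still exports, include every scattered stack in your mask, and fit the fall from peak intensity. Expect nocodazole to slow the parent slightly but roughly double the knockouts' exit time. In the vehicle dishes, release VSVG as a second cargo. It normally travels separately, so shared tubules would point to failed sorting.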